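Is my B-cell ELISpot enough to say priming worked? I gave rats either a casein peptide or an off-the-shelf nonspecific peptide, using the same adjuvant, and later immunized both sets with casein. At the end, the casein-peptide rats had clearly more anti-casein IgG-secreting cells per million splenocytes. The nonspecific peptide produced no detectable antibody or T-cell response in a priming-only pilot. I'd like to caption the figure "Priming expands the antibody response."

For now, write "The groups differ." A control peptide can be silent after priming yet dampen the subsequent response to protein. Titers can fall about threefold, though evidence is sparse and the size for spot counts is unknown.

Rerun both groups alongside rats primed with adjuvant only, then give everyone identical casein immunizations. Compare log counts by ANOVA with Tukey intervals. Your caption holds only if the casein-peptide group exceeds both others. If it matches adjuvant only and the nonspecific group falls below, your control lowered the response.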